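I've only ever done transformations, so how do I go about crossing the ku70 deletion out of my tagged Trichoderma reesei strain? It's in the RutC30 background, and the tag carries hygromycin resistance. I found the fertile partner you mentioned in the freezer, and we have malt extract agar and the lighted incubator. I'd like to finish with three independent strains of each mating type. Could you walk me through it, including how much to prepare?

Cross, select on hygromycin, then screen by PCR. RutC30 is MAT1-2 and female sterile, so confirm your partner is MAT1-1.

- Inoculate six malt extract plates with the parents about 5 cm apart. Incubate unsealed at 20 to 22 °C with 12 hours of light daily.
- After two to three weeks, rinse shot ascospores off the lids. Spread dilutions on ten plates containing 100 µg/ml hygromycin and 0.1% Triton X-100.
- Pick 72 colonies, including small ones, across several crosses and test for the tag, intact ku70, the deletion and mating type. Without linkage, expect about 36 keepers. Budget for only a quarter being MAT1-2, which can be scarce among surviving RutC30 progeny. Your ratio may differ, so freeze spare ascospores.
- Single-spore three of each mating type from different cross plates, retype and freeze.

RutC30's rearrangements can reduce spore viability, so plate generously. Progeny have mixed backgrounds, so recheck secretion, or restore ku70 by transformation if you need true RutC30.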